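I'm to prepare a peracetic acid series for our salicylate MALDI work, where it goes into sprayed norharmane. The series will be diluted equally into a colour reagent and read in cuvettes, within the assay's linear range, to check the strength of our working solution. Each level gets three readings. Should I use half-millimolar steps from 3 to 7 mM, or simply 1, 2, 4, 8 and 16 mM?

Broad steps make me pause, because a response that climbs and then collapses can peak unseen between them. Ketone labelling in natural organic matter behaves so, fading at high reagent doses for unknown reasons.

On tissue, this oxidant boosts salicylate around 5 mM but is harmful by 10, probably partly because the matrix crystallises badly. There I would need close spacing and a microscope.

But missing a peak requires a peak. These standards never form a coating, and their absorbance follows a straight line, so I can interpolate. I'll make the doubling series, read it against a blank, and calculate the working strength as usual.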